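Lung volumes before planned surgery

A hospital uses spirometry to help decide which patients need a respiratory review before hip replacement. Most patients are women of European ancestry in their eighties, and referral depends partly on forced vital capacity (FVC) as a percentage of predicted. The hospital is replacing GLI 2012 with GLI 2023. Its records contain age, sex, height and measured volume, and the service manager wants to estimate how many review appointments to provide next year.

These women are old enough for the usual effect of the switch to reverse. Younger European adults gain percent predicted, which suggests fewer referrals. However, at average height, GLI 2023 predicts a larger FVC than every 2012 group after about 78 in women and 91 in men. Taller people cross earlier.

A refitted pooled reference need not lie between the group references. GLI 2023 used one weight per group and sex at all ages, and Europeans, who have the largest predicted volumes, dominate its oldest data. The curve apparently treats that changing membership as slower aging, although this explanation has not been confirmed by refitting.

To forecast demand, evaluate both equations for each patient. Calculate new percent predicted as old percent predicted × old prediction / new prediction, and count those who cross the referral threshold in either direction. Expect women well past 78 to lose points with no change in their lungs.

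Both references rest on sparse data at these ages, so additional referrals would not by themselves show better detection of disease.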